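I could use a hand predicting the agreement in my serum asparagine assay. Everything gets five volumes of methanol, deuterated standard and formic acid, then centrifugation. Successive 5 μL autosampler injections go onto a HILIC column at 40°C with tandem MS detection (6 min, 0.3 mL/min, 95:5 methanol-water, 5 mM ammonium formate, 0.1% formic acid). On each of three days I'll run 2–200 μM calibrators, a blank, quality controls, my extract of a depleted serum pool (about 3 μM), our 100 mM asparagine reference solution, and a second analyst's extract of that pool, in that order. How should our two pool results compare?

Both extracts come from the same pool, but they follow very different injections. The first follows a quality control, while the second follows 100 mM asparagine, which is 500 times the top calibrator and about 33,000 times the pool concentration. Since everything receives the same dilution, those ratios remain intact.

Asparagine left in the needle, valve or column could therefore matter greatly. Carryover of just 0.001% would add the equivalent of 1 µM, raising the result by a third. A roughly plausible 0.01–0.1% would add 10–100 µM. Keeping the bias below 15% would require carryover under about 0.0005%, which is demanding, especially as asparagine dissolves poorly in a methanol-rich mobile phase. The deuterated standard cannot correct for extra unlabelled analyte. The earlier blank offers little reassurance, because 0.01% carryover from 200 µM is only 0.02 µM.

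The first result should be near 3 µM, while the second will probably be markedly higher, plausibly severalfold, although the exact excess depends on the instrument. The fixed order will repeat this bias on all three days and make it resemble a difference between analysts. The reference solution should be omitted or diluted into the calibration range, for example 1,000-fold to 100 µM. With both pool extracts run after clean blanks and before any concentrated material, they should agree within ordinary assay precision.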